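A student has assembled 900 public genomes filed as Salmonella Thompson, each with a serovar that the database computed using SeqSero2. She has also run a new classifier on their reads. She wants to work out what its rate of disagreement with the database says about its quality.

Suppose a fraction d of stored calls changes when she reruns SeqSero2. A classifier matching her rerun perfectly then scores only 1 − d. Because d can reach several percent, it can dominate the apparent error. Its size is poorly established, so she must rerun every genome and score against both columns.

Changes concentrated on one serovar suggest an antigenically different relative. A core genome MLST label, borrowed from the nearest reference, may still call it Thompson. She should therefore relabel only when her calls, a reference-anchored antigen-gene tree and genome clustering agree.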